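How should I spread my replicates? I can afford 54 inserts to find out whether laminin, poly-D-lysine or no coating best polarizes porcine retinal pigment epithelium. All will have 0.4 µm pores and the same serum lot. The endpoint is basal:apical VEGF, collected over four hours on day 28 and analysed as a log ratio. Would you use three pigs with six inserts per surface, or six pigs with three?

**Accepted answer:** Before counting anything, look at where your experimental factor physically sits. It separates the cells from one of your two samples. When a factor can act on the measurement as well as on the biology, any error it introduces recurs in every replicate, and a larger sample just narrows the interval around a misleading value.

In this system, a four-hour collection can make polarized cells on coatings look unpolarized or upside down. VEGF sticking beneath the cells and slow clearance above them are both candidate reasons, neither tested. Either of your designs could deliver a convincing but mistaken verdict for no coating.

Spend the inserts on a different primary endpoint, the localization of a membrane marker such as BEST1, and make VEGF secondary. Stain frozen cross-sections and calculate (basolateral intensity/area) ÷ (apical intensity/area), which is above one when polarity is correct. Then use six pigs with three inserts per surface, since the animal is your independent unit. Average within each pig and rank surfaces across pigs. If donor variation swallows the differences, let resistance, morphology and culture success decide.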